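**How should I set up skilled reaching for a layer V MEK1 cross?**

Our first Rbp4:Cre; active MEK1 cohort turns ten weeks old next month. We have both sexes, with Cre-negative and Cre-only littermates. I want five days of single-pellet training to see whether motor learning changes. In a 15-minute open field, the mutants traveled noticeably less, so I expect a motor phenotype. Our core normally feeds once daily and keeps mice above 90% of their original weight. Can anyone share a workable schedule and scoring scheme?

**Best answer**

Do not put this cross on your core's diet. Rbp4:Cre recombines in the liver as well as cortex, and active MEK1 leaves adults with enlarged livers. They can fall ill and die even above your weight cutoff, and the extra organ mass may disguise wasting. The cause and frequency of death are unknown. Neither control group shares the liver problem, so neither accounts for it.

1. **Examine the liver first.** In a few mutants and littermates of testing age, divide liver weight by body weight and assay the tissue for recombination.
2. **Make the reward familiar.** Supply sucrose pellets in the home cage for a week or more. Follow with two days of chamber habituation and two of shaping.
3. **Use only a brief fast.** This step matters most. Take chow away 2-4 hours before a single daily session lasting 5 minutes, which is short enough to sustain interest. Leave food available at all other times, and handle controls the same way.
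4. **Pilot at two hours.** Go longer, up to four, only when healthy animals reach too rarely. Pilot your females separately, since support for this schedule is limited to males over five days. Score body condition daily. If a mouse looks sick, suspend fasting and get veterinary advice. Necropsy any that die.
5. **Score accuracy.** Include mice that make at least 20 reaches during shaping, and calculate successes divided by attempts. Check whether attempts or exclusions differ by genotype, and make sure controls get better. Your mutants may well learn normally. Comparisons with lines trained under other fasts or session lengths will be confounded.
6. **Describe the open field cautiously.** Call it lower spontaneous activity and name liver pathology as a possible, untested contributor. Liver disease can suppress locomotion while largely sparing motor learning. Compare with rotarod and a second driver covering layer V, such as Nex:Cre. Normal results there weaken a cortical explanation without eliminating it. To assign the effect to layer V, you need a brain-restricted approach, such as local viral delivery of a Cre-dependent construct.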